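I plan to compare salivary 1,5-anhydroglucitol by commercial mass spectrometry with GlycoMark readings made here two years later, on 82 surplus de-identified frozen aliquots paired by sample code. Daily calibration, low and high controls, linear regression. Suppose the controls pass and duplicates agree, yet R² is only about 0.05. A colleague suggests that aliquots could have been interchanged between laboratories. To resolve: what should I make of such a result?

Mass spectrometry identifies 1,5-anhydroglucitol by chromatographic retention and mass. GlycoMark removes glucose and then measures peroxide generated by pyranose oxidase, which can also oxidise other sugars, including galactose. It was designed for blood, where the analyte is relatively abundant. Saliva contains much less, so other substrates can dominate the signal. Passing controls and agreeing duplicates show that the assay runs consistently, without establishing what it measures in saliva.

Could interchanged aliquots explain the result? With random mismatching, the correlation falls roughly in proportion to the fraction of pairs that are wrong. An R² of 0.05 means a correlation of about 0.22. To bring a true correlation of 0.9 down that far, roughly three quarters of the pairs, or about 60 of 82, would have to be mismatched. A few swaps would ordinarily leave an obvious trend with some outliers. Pairing was by sample code, and nothing suggests a wholesale labelling failure, so this is an unlikely explanation. Two years of frozen storage is also a poor candidate, since the analyte is chemically stable.

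I should conclude that GlycoMark readings do not usefully track mass spectrometric 1,5-anhydroglucitol in these saliva samples. Interference at low analyte concentrations is the likeliest reason, although the regression alone cannot identify the cause. I would report the poor agreement and would not substitute the kit for mass spectrometry in saliva.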